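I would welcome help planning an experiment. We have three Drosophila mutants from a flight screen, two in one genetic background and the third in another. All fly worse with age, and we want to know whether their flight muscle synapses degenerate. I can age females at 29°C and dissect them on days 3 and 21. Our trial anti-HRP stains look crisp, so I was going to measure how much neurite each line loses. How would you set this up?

An HRP image arises from antibody binding to neuronal membrane, and a branch lights up whether its synapses are intact or gone. In mutants like yours, terminals often extend or hold their length as they lose synaptic proteins. Looking for lost neurite could therefore clear all three lines wrongly. Build the experiment around what the boutons still contain.

1. Score flight on both days, for the mutants and both backgrounds.
2. Label the dissected muscles for HRP, presynaptic Synapsin and postsynaptic dPak. Leave the primary antibodies on for 48 hours at 4°C.
3. Collect thirty 1 µm slices from the anterior surface of fiber D at 63× with 2.5× zoom. Keep the location constant, since the sampled volume affects length.
4. With the marker channels switched off, trace the neurites and mark every bouton. This keeps boutons that lack Synapsin in your denominator.
5. Set a threshold for each marker on day 3 controls and apply it throughout. Your primary outcome is 100 × positive boutons / all boutons, calculated per fly for each marker.
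6. Work out density as 1,000 × boutons / length in µm. Show the counts as well, because a longer arbor has lower density without losing any boutons.
7. Test the genotype-by-age interaction for each mutant against its own background, allowing length to move either way. A control stock can itself lengthen and lose density, leaving only the markers to separate it from the mutant.

If a line loses markers faster than its control, you have support for a maintenance defect, whatever its length does. Compare that with the flight scores, but remember that marker loss alone does not prove functional failure.

Start with a small pilot to establish direction and effect size. The pattern comes from small samples and single alleles, and some backgrounds and knockdowns do produce shorter arbors.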